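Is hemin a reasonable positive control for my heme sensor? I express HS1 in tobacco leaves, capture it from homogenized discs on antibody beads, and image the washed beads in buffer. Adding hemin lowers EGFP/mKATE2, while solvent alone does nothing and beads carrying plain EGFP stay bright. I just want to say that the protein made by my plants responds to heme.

Yes, it is. Trouble arises when intact discs are soaked in hemin without surfactant, where even the cytosol may not respond, probably because uptake is poor. Labs differ on this, so check any living-leaf work with 5-aminolevulinic acid to raise heme and gabaculine to lower it, avoiding the barely responsive nucleus.

Your sensor sits on washed beads, directly exposed to hemin, so uptake is irrelevant. Subtract background, divide EGFP by mKATE2 and compare with the solvent control as usual. The drop supports your claim.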